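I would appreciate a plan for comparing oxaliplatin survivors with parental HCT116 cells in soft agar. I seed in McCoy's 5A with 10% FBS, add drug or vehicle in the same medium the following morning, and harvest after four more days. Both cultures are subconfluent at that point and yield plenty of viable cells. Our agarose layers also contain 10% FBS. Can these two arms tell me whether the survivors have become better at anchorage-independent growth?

Yes, those two arms are sufficient. A vehicle control can give a misleadingly low baseline when cells spend the days before harvest in reduced serum, and that situation calls for an additional parental culture in full serum. Your cells are in 10% FBS from seeding onward, so your vehicle arm already represents the normally grown parent. Go ahead with the usual comparison.

1. Prepare drug and vehicle cultures from the same passage, with the same attachment time and medium changes.
2. Wash away the drug and detached debris, and harvest both arms identically into your usual medium. Retain the large, granular survivors, because they can contribute substantially to colony formation.
3. Count each suspension three times with a viability stain, and check that the cells are well separated. Clumps could later be mistaken for colonies.
4. Set 50 µL of 1% agarose in each well of a 96-well plate. Overlay it with 5,000 viable cells in 100 µL of 0.35% low-melting agarose, keeping 10% FBS in both layers. Plate each arm in triplicate, and adjust the density if a vehicle pilot is too crowded to count.
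5. Keep the gels from drying, and score both arms on the same day, between days 10 and 20, using one size threshold.
6. Divide the colony count by the viable cells plated, and subtract vehicle efficiency from oxaliplatin efficiency. Repeat with independent cultures to estimate the uncertainty of that difference.

Look at the vehicle wells first. They should contain colonies, and if they do not, check viability, the gel, and your stock's ability to grow in agar. If they grow normally and the survivors consistently do better, report that the surviving population has greater anchorage-independent colony-forming efficiency after this treatment.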